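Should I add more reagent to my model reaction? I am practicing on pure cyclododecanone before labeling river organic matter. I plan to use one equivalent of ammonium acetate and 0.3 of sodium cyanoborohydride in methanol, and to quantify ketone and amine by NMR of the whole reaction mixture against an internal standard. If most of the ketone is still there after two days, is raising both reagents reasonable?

The usual response is to add more, and its flaw is that a weak signal after cleanup does not always mean too little reagent. With river organic matter measured after solid-phase extraction, a large excess of both reagents can itself lower the nitrogen-containing signal. You, however, are measuring a simple ketone's yield directly in the whole mixture, so no extraction stands between the reaction and your number. Leftover ketone means incomplete conversion, and your dose is low. Go to the standard 10 equivalents of ammonium acetate and 2 of cyanoborohydride, with no dose series.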